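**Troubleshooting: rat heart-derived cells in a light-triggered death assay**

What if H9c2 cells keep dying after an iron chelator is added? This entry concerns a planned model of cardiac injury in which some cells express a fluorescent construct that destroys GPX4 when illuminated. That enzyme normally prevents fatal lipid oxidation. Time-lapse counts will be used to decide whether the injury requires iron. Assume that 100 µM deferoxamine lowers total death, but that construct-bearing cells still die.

**Interpretation.** Iron has not been excluded. In HeLa cells with this kind of trigger, 100 µM deferoxamine protects only neighbors, while 100 µM 2,2′-bipyridyl, another chelator, also protects construct-bearing cells. Results are mixed between laboratories, and carryover to H9c2 cells is uncertain. If they behave similarly, deferoxamine alone would conceal their iron requirement.

**Test.** Run vehicle and both chelators, each at 100 µM, side by side in 0.1% DMSO. Include unlit wells, and lower any dose that proves toxic there. Try dosing 30–60 minutes before illumination and leave the drugs in. Locate construct-bearing cells while they still fluoresce, then plot their death separately from that of neighbors.

**Action.** When both chelators fail, investigate light damage or another death route with an illuminated construct lacking its degradation tag and with 3–5 µM ferrostatin-1, a lipid antioxidant best tried before illumination. When bipyridyl alone rescues, confirm continued GPX4 loss and corroborate with ferrostatin-1, since bipyridyl is not specific to iron. Once both are confirmed, switch the assay to bipyridyl.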